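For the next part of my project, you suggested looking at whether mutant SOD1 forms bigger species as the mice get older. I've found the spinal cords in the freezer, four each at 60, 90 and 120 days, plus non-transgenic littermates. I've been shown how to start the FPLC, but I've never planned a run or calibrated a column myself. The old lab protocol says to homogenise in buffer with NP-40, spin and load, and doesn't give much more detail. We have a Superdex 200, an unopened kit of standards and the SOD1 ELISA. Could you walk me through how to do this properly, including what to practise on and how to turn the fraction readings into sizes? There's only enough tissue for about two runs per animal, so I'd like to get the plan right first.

Practise on standards, then spare cord, ideally transgenic, and aim for one run per animal, keeping the second in reserve. Assuming a 24 mL 10/300 column:

- Equilibrate with two column volumes of filtered, degassed PBS at 0.4 mL/min, with the column's pressure alarm set.
- Run blue dextran alone for the void volume (V0), then the standards. Do this before adding NP-40, which absorbs at 280 nm. Plot Kav = (Ve − V0)/(24 − V0) against log mass, where Ve is elution volume. Read each fraction's apparent mass from that line. Then re-equilibrate in PBS with 0.1% NP-40 for the samples.
- Homogenise cold in ten volumes of PBS with 0.5% NP-40, protease inhibitors and 50 mM iodoacetamide to prevent artificial disulfides. Spin at 16,000 g for 15 minutes. Save the pellet and some supernatant.
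- Inject equal protein, about 0.5 mg in 250 µL, using a 500 µL loop. Collect 0.5 mL fractions from 6 to 22 mL, and mix the order of ages.
- Use the practice fractions to find ELISA dilutions and check that it detects your mutant and tolerates the detergent.

Compare the percentage of SOD1 eluting ahead of the 32 kDa dimer, using littermates for background. Report void material (around 8 mL) only as above roughly 600 kDa. Blot early fractions and pellets too, because ELISAs can miss aggregates and much late-stage SOD1 is insoluble.

Large prion aggregates sometimes stick to the column and elute late with detergent micelles, especially in detergent-free running buffer. SOD1 may not, but before calling a peak small oligomers, check that it stays near the top of a sucrose gradient.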